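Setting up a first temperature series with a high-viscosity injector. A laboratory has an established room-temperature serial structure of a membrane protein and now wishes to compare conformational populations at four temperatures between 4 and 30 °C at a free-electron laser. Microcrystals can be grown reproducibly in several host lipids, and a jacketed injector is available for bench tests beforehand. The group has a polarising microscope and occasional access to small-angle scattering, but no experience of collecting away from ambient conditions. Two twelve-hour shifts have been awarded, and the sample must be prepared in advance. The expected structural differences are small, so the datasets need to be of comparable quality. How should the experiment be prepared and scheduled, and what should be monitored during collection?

Use one host lipid and one pooled crystal batch for all four temperatures, since changing either could mimic a temperature effect.

1. Choose the host at the cold end. Monoolein's cubic phase is only metastable below about 17 °C, so try a branched-chain lipid, or 7.9 MAG if you can stay above about 6 °C. Test the actual crystal-laden mixture at every temperature for steady extrusion and absence of matrix birefringence, then confirm by small-angle scattering. If no host passes, narrow the range.
2. Calibrate sample temperature against jacket setting with a fine thermocouple. Prefer humidified, temperature-matched gas at ambient pressure, because vacuum cools the stream.
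3. Calculate sample needs from the measured flow, add 50%, and store sealed syringes at the growth temperature.
4. Collect all four temperatures in each shift, for example 21, 13, 4 and 30 °C, then reverse the order. Allow two hours for setup, 90 minutes per block and 20 to 30 minutes for equilibration. Spread syringes across temperatures.
5. Aim for roughly 30,000 or more indexed patterns per temperature with fixed beam settings. Monitor hit and indexing rates, resolution, unit cell, lipid rings, pressure and temperature. If time runs short, drop an intermediate point.
6. Film the stream with the beam on. Depending on the host, cold cubic phase can stiffen, widen and form lumps under the pulses, giving more hits but a smaller fraction indexed as lattices overlap. Adjust block lengths by indexed patterns per minute, and try multi-lattice indexing before diluting.
7. Process identically, with matched pattern counts, resolution limits and free reflections.

Difference maps between repeats at one temperature provide the noise floor that any claimed population shift must exceed.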